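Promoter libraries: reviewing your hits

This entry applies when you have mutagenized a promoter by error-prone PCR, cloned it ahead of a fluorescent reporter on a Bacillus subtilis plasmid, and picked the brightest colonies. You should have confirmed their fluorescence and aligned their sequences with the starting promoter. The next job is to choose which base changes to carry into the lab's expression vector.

The usual first move is to take whichever change all the bright clones share. Do the following before committing.

1. Sequence about four colonies from the unscreened library, chosen regardless of brightness. A trace variant in the template can become the majority during library construction, so the template read cannot give starting frequencies.
2. Flag changes that also occur in these colonies. They may be neutral passengers, even when the hits otherwise differ, because related molecules accumulate separate errors.
3. Test unflagged candidates and the shared change individually in a purified, verified parent, because recurrence alone does not demonstrate stronger expression.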